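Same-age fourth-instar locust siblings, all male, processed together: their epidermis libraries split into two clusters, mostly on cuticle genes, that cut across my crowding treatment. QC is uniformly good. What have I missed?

You have most likely missed position within the moult cycle. Locusts of the same age and instar can be a day or more apart physiologically, and the epidermis switches whole sets of cuticle genes on and off around the ecdysteroid peak. Your clusters probably fall on either side of one such switch.

The quickest check is to plot ecdysone response genes such as E75, HR3, HR4 and FTZ-F1, along with chitin synthase 1 and the moulting chitinases. Coordinated differences between clusters would support this, as would any records of moult dates or reduced feeding. If those genes are flat, consider dissection, because hard plates and intersegmental membrane express different cuticle genes. Your notes, plus muscle and fat body markers, may reveal inconsistent sampling.

Because the split cuts across treatment, the experiment is probably usable. Count the animals from each treatment in each cluster, since an uneven share can make moult genes look like a crowding response. Add cluster, or a score from the moult markers, to the model and test crowding after accounting for it. Check that the effect points the same way in both clusters, provided each has replicates of both treatments. Crowding can itself alter developmental timing, so report the unadjusted result too.

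For the next collection, check for ecdysis twice daily and sample at a fixed interval after each animal enters the fourth instar, around two days being a reasonable start. Mark newly moulted animals with paint so they can stay crowded, and always take the same tergites. Even closely timed animals may differ in moult phase, so keep one animal per library and check the markers again.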